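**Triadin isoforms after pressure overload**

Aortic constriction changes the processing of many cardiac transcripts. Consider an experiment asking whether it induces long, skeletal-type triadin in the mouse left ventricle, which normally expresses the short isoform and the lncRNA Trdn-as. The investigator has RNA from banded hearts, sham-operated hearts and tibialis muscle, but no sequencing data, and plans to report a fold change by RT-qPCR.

Primer position determines what this experiment measures. The Trdn-as promoter lies inside Trdn and also produces a sense RNA, which joins an unannotated first exon to the downstream skeletal-type exons. Distal junction primers amplify it and the long mRNA identically, and so can report long triadin where little exists.

Locate that promoter and anchor the forward primer upstream of it. A suitable amplicon runs from the last sequence shared by both isoforms, near exon 8, into the first skeletal-specific exons, near 9–10. It must exclude the cardiac-specific end and cross a splice junction, because antisense transcription extends to exon 8.

To assess the interference, run a distal assay too. For each assay, compute Q = E^(tibialis Cq − heart Cq), with E the amplification factor per cycle. A large distal excess points to internal initiation, which 5′ RACE can confirm. No established correction factor exists, so take the fold change from the upstream assay. That assay may include TRISK51, and attributing a rise to TRISK95 requires long-range PCR, long reads or a western blot.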